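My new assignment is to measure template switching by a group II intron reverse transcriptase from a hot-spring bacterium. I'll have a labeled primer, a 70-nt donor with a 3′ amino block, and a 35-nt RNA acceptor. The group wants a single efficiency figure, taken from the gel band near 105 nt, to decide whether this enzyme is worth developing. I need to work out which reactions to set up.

I need two reactions on the same gel, both with enzyme and primed donor, and only one with acceptor. I'll compare them around 105 nt. Whatever appears there without acceptor cannot be the product I'm meant to measure. To identify a doubtful band, I'd excise it from the complete reaction, amplify, clone and sequence it, then match the reads to primer, acceptor and every part of the donor.

Why might the right length be the wrong product? The related Ll.LtrB enzyme hops to the end or interior of another donor even when the donor is amino-blocked, and those cDNAs can run with the real ones. Cloned sequences show this, though I can't put a number on their share. I also don't know that my enzyme and donor behave that way, which is why I must check my own reaction.

If the acceptor-free lane is nearly empty at that position, I'll quote efficiency from intensity. If it has appreciable signal, I'll sequence the band or give the group my figure as an upper bound.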